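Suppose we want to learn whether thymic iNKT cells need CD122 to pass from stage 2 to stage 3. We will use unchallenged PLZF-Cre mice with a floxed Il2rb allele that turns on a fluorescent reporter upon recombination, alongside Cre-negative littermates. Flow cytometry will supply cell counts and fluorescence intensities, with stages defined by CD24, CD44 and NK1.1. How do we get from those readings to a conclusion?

Each cell's reading comes at the end of a chain of events. The driver turns on, Cre recombines the gene, and existing RNA and protein must then decay or be diluted. Meanwhile, the cell keeps developing. Stage counts therefore reflect whatever receptor the cells had as they matured.

In this cross, recombination is rare at stage 0 and increases through stage 3 without reaching every cell. Even recombined mature cells keep some CD122. Populations are normal, in contrast to the sharp germline depletion, probably because loss is late and partial. We therefore need to quantify the protein at each stage.

First, stain both genotypes for CD122 in one session, include a background control, and gate stages 0 to 3. Record the reporter-positive fraction in each gate.

Second, write the measured intensity as F = B + kP, where B is background, P is surface protein and k is signal per unit of protein. Subtracting B leaves kP.

Third, divide by the same quantity in control cells. Identical staining and settings make k cancel, giving:

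Residual protein = (deleted − background) / (stage-matched control − background).

The stages must match because CD122 normally rises with maturation. A ratio near zero means undetectable receptor, and a ratio near one means no loss.

Fourth, repeat the calculation for reporter-negative cells, and compare their stage distribution with that of reporter-positive cells in the same mouse. Expect much less CD122 in deleted mature cells but matching distributions, so escape from deletion cannot be the whole explanation.

Finally, apply this to the transition in question. The cross would count as a true knockout only if nearly all cells lacked CD122 before leaving stage 2. Since receptor persists, conclude that maturation tolerates the reduction achieved, and try CD4-Cre next, putting it through the same calculation.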